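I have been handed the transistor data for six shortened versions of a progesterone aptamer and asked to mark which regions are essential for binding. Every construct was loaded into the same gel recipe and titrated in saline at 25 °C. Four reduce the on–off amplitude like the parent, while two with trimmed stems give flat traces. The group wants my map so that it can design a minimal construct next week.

I cannot label those stems essential yet. A flat trace might mean that the construct already has its binding shape at 25 °C. These signals can disappear or flip with temperature while binding continues, apparently because the refolding changes. Nor can I blame uncharged progesterone, since neutral ligands can register in dilute, salty gels, evidently by altering capacitance.

I will test the parent and every construct at 18, 21, 25, 30, 35 and 37 °C, with three gels each and matched nonspecific DNA. After each blank settles, I will step up progesterone at 15-minute intervals and keep the sign of R = ΔV − ΔV₀, the amplitude minus that temperature's blank. Responses clearly above the controls get their own polarity at each temperature.

Most importantly, the flat constructs go to calorimetry at 25 °C. If they bind, the missing bases are dispensable for binding. A slope of binding enthalpy against temperature near zero would also suggest little refolding. The precedent is only two cortisol aptamers, so I need that direct check before drawing the map.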